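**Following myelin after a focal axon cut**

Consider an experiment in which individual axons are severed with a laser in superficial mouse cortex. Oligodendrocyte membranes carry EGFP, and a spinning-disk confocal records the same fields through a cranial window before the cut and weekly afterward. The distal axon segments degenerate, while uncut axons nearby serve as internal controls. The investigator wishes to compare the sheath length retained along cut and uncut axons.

Such images arise from fluorophores in the sheath membrane, so thinner stretches give less light. A sheath deprived of its axon may persist as bright segments linked by very faint membrane. When those links fall below confocal detection, the sheath appears broken, and adding up its segments probably overstates loss. Crisp control sheaths offer no assurance, because they have not dimmed.

The measurement should therefore be made with two-photon excitation at 920 nm at every time point. Adjust acquisition on already denuded stretches of the pathway, where sheaths remain without axons, until the links exceed background. Examine each apparent interruption in single slices at raised contrast, and include all connecting membrane in the trace. Deduct only retracted ends and, by convention, empty gaps exceeding about 1.5 µm. Percent retained equals 100 × current length / baseline length.

The magnitude of this error has not been established, and neither mode is guaranteed to reveal all membrane. To estimate it locally, record both groups in both modes during one session and look for a confocal deficit restricted to sheaths of cut axons.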